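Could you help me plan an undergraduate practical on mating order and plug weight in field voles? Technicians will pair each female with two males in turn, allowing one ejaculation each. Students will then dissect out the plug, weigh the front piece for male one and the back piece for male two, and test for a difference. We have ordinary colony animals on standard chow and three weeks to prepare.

Have the class treat ownership as an assumption to examine. In bank voles, the front piece of a split mixed plug holds protein from both males, and the back piece holds only the second male's. Should field voles follow suit, your worksheet would award male one some of his rival's material. Establishing origin with isotope-labelled feed takes at least 40 days, so use this plan:

1. Have students record each piece's position and mass.
2. Analyse the data with split plugs assigned by position, then again without them.
3. Require reports to give the number excluded and state that retention of first-male material was not verified. Sorting by eye may or may not reduce the error, and it lets intact mixed plugs through.
4. Provide reference plugs from single matings by males rested for at least seven days, so everyone weighs something with a known owner.

If the two analyses conflict, have students withhold a verdict on mating order and report individual plug weights from the single matings.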